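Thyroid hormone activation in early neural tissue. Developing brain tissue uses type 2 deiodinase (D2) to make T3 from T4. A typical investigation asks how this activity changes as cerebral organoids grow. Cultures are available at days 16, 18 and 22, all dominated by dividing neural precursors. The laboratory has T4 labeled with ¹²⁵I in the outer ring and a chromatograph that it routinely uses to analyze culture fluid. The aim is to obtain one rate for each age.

The appropriate preparation is a sonicate supplemented with unlabeled T3. Culture fluid can test negative despite substantial D2, perhaps because precursors sequester their product, although the mechanism is unsettled. Extracting a whole broken-cell reaction removes the need for export, while the unlabeled hormone competes for type 3 deiodinase, which could otherwise consume labeled T3.

Washed organoids are sonicated in ice-cold phosphate buffer containing EDTA and sucrose. A starting mixture, to be optimized locally, contains 50–100 µg protein, 20 mM dithiothreitol, 1 nM T4, 10 nM T3 and about 100,000 cpm of repurified tracer in 200 µL. Following 1–3 hours at 37°C, it is stopped with two volumes of cold methanol and centrifuged. The supernatant is diluted in 20 mM ammonium acetate and injected.

The rate is 2fS/(mt), where f is the fraction of counts in T3 above a tissue-free blank, S is pmol T4, m is mg protein, and t is hours. Labeled iodide and T3 should accumulate about equally, and any T2 or reverse T3 signals a need for more unlabeled T3. The resulting rates describe enzyme capacity and are comparable only at one T4 concentration.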